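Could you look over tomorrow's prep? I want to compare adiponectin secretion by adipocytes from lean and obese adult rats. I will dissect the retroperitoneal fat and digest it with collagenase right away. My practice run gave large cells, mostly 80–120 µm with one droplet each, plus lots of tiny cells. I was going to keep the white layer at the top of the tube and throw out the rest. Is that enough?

A rushed prep would credit adipocytes with anything released by trapped stromal or broken cells, so wash the layer well. Otherwise, your plan is sound. Keeping only the top is risky with adipocytes differentiated in culture, such as day-six OP9 cells, which can end up in the pellet. Yours come fully grown from the rat and carry ample lipid to float. Strain the digest, let the cells rise, and remove the free oil and everything beneath the layer. Wash three times in warm buffer with wide-bore tips, then begin your incubations.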